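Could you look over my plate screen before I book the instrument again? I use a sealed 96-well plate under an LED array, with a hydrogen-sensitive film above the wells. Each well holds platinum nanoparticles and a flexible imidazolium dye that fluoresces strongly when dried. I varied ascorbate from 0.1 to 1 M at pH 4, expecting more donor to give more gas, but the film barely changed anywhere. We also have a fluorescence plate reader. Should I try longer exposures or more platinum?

Check the state of the dye before changing either. It probably needs to aggregate to become reactive, and adding ascorbate can dissolve it even as ionic strength climbs. Supply an anion that pairs well with its headgroups.

1. Keep dye at 0.1 mM and give each row one ascorbate concentration. Across the columns, vary sodium iodide from zero to about 50 mM, including submillimolar doses. Give the zero column an equal volume of water. Chloride is a poor substitute, and iodide need not stop platinum working.

2. Locate the emission plateau separately for every row. Cloudiness distorts plate readings, so verify selected mixtures by quantum yield and microscopy. Expect roughly 25 mM iodide at the highest donor level, though that estimate rests on a single dye family.

3. Dispense the salt quickly at room temperature and avoid warming the plate. Annealed particles can be about ten times less active.

4. Deoxygenate, seal and illuminate, comparing plateau wells with the water column. Repeat a promising condition in a vial, filter it and check that the retained solid carries the activity.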